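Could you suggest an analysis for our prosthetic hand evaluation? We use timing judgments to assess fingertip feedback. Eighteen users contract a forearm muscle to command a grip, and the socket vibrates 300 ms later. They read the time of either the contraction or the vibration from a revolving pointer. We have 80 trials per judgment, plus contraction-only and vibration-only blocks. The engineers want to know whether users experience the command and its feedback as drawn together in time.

Most people would first subtract the baseline means and test for inward shifts. However, a user who times the wrong event on 5% of trials produces about 15 ms per event at your delay, with perception unchanged. You need to model individual trials.

1. Decide now to present results with and without users best described by false reports.

2. Measure all reports from the contraction. Keep those near the other event, since trimming can miss mistakes and remove real, intermittent binding.

3. From each user's baseline mean errors b and variances v, fix A ~ Normal(bA, vA) for contraction and O ~ Normal(300 + bO, vO) for vibration. These densities, fA and fO, are your null.

4. Fit the crucial rival, with one shared error probability p. Contraction reports follow (1 − p)fA + p·fO, and vibration reports follow (1 − p)fO + p·fA.

5. Fit causal inference with a free prior c, approximating likelihoods from about 100,000 simulated pairs. Compute D = O − A − μ, V = vA + vO + s², and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. Use s = 10 ms, T = 250 ms and μ = 0, freeing μ only if you add delays. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching reports them with probability q and otherwise reports the raw signal. Model averaging weights integrated and raw values by q and 1 − q.

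6. Maximize each user's likelihoods and compare AIC, counting differences below about 2.5 as ties. A pooled fit can be dominated by a few error-prone users.

7. Simulate and refit your design to check parameter and model recovery. Error rates in prosthesis users are uncertain, and causal-inference variants can look alike.

8. Give the engineers p, the number of users each model fits best, and both group results. A false-report fit does not prove that someone lacks binding.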